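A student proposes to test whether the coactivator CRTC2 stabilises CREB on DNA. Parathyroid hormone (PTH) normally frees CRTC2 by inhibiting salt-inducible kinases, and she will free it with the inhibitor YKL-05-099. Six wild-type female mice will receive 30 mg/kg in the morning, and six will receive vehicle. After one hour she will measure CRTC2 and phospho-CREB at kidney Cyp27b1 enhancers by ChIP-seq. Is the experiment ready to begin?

Her inference rests on a single compound having a single route to the outcome. Where a drug also affects a connected process, the measured difference combines the two, and nothing in the number reveals this. Enzymologists face the problem with valinomycin, which should speed a charge-moving enzyme by removing a membrane voltage, but can also inhibit it and conceal the gain.

In a mouse, the connected process is the supply of PTH, which causes CREB phosphorylation through protein kinase A. If PTH rises, phospho-CREB could accumulate whether or not CRTC2 stabilises anything, and her hypothesis would appear confirmed.

The experiment is therefore incomplete. A downstream inhibitor can raise the upstream hormone, and YKL-05-099 can increase both PTH and enhancer phospho-CREB, the first probably driving the second. As other groups' findings are mixed, she should measure PTH and the opposing hormone FGF23 from 30 minutes to 24 hours, especially at one and three hours. She should add PTH itself, harvested at 30 minutes, and the chemically distinct inhibitor SK-124. If SK-124 recruits CRTC2 while PTH and phospho-CREB stay level, hormone signalling is the likelier explanation for any gain under YKL-05-099. Blocking the PTH receptor should then remove that gain.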